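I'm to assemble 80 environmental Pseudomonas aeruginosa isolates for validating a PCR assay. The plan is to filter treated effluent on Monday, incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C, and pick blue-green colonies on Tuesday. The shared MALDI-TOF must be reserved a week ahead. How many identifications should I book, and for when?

Any booking assumes a yield, and mine rests on one visible trait deciding what gets tested. If a class of real positives lacks that trait, I lose the entire class. It reminds me of brain imaging software that discards dim voxels, and with them real cortex darkened by EEG equipment.

My dim voxels are the brown-tinged colonies, which include most of the true P. aeruginosa from effluent. Only about a fifth of the pure blues and greens are right, so 80 bookings might give me just 16 isolates.

I'll therefore take blue, green, brown and mixed colonies, about 120 at 1.5 per isolate. On Tuesday I'll restreak them directly on 15 plates of the same agar, eight each, and incubate identically. That should cheaply shed a quarter while keeping nearly all the real ones. I'll book about 90 identifications, for Wednesday at the earliest.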